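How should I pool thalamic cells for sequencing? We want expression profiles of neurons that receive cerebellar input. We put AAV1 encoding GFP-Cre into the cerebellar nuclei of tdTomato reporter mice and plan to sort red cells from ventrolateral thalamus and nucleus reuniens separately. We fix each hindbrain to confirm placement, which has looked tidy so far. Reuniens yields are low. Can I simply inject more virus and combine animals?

**Best answer:** Hold off on both, because those reuniens cells may be receiving their Cre from the parabrachial nucleus. It wraps around the superior cerebellar peduncle, and virus can reach it from a tidy injection, probably along that tract. More volume appears to worsen this. Your sorter cannot separate the two sources, since even minimal Cre gives full tdTomato expression.

Keep each animal's sample separate until you have sectioned its hindbrain through the entire ipsilateral parabrachial nucleus, external lateral part included. Photograph nuclear GFP there and at the injection core with one exposure, using fixed ventrolateral thalamus from a spare injected mouse as a transsynaptic reference. Dim nuclei are expected from cerebellar input, whereas nuclei rivaling the core point to direct infection. Drop substantially infected animals and note traces in the others.

Support for this leak is limited and no volume is proven safe, so inject little and aim dorsally. Before calling any reuniens library "cerebellar-recipient," verify the projection retrogradely. Your ventrolateral samples are much less of a concern, as that connection is independently established.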